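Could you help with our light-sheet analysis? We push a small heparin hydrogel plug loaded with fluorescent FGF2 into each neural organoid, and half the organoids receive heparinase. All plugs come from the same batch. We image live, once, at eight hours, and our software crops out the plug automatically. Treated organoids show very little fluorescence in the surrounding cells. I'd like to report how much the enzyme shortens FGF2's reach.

A range calculated now could blame the organoid for a plug that has run low, and miss wider spread earlier on. Tissue can deplete identically loaded sources unequally, so check whether yours does.

Recover the uncropped stacks and measure a thin, unsaturated shell just inside each plug's surface, subtracting blank-plug background. Repeat with imaging at one, two, four and eight hours, keeping settings identical. Compare gradients only at times when plug signals match. Dividing by final brightness ignores earlier output. If no time matches, report that source and tissue contributions are unresolved.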